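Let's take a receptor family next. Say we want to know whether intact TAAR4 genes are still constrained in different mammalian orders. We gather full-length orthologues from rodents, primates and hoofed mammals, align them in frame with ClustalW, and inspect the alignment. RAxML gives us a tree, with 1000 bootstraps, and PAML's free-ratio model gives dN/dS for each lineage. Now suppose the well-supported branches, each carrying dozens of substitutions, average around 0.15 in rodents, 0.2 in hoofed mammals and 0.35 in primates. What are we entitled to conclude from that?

The dN/dS ratio compares amino-acid-changing substitutions with silent ones, each per available site, so a gene free of constraint should drift towards a value of 1. Counting those sites requires assumptions about codon usage and transition bias, and we might wonder whether another method would tell a different story. With inspected alignments and dozens of substitutions per branch, reasonable methods typically shift such estimates by tens of percent, usually in the same direction across lineages. Even our highest value would have to nearly triple to reach neutrality.

We can therefore conclude that intact TAAR4 genes have been under purifying selection in all three groups. Roughly speaking, selection has removed 85% of amino-acid-changing mutations in rodents, 80% in hoofed mammals and 65% in primates. The higher primate ratio suggests weaker constraint, as either reduced reliance on the receptor or smaller populations could produce, and a likelihood-ratio test of branch models would tell us whether that difference is significant. Averaged over the gene, however, TAAR4 has remained constrained even in primates.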